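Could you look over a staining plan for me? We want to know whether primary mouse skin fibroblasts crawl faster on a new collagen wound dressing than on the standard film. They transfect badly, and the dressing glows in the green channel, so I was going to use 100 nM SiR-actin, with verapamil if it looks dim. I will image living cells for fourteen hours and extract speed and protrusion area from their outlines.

I would switch to SiR-XActin, a separate compound that binds actin roughly 100 times more weakly. SiR-actin stabilises the filaments your cells must remodel to crawl. In HeLa cells, your dose can cause blebs and aggregates within six hours, and with verapamil blebs can appear within one. Your software could count those as protrusions.

Add 0.5–1 µM SiR-XActin to the medium, omit verapamil, and allow about two hours at 37°C. Do not wash, and include the probe whenever you change the medium, or the signal will quickly fade.

Effects vary with cell type, and the evidence is the developers' own and largely qualitative, so test your fibroblasts in a sixteen-hour pilot. Take the lowest dose that outlines most cells seen in transmitted light. Compare speed, circularity and blebbing against solvent-only cells in transmitted light, using collagen-coated glass if the dressing is opaque. Look also for fluorescent aggregates and thickened fibres. If stained and control cells behave alike, use that dose on both materials.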